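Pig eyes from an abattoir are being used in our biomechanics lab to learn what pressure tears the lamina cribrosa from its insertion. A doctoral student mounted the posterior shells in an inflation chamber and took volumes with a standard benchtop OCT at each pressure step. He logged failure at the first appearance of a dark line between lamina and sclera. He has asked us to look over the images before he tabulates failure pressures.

Most people would first average more frames and apply attenuation correction to see whether the line stays. Those steps reduce noise and shadows but leave another cause untouched. Scleral birefringence changes the returning light's polarization, and a single-channel OCT can consequently show intact tissue as a dark seam through many slices. Inflation also moves and loads the collagen, so appearing under pressure does not prove tearing.

Repeat the inflation on an instrument that records two orthogonal polarization channels with matched reference powers. At each step, form |E1 + E2|² from the complex signals and locate the line in this conventional-style image. Then examine the identical slice as |E1|² + |E2|², which removes the polarization dependence. Log failure only when the line survives, has no shadow to explain it, and is borne out in the en face pair.

How often this affects pig eyes is uncertain, so count the lines that fill in. For existing runs, report the pressure at suspected separation, name the instrument, and say that birefringence artifact remains possible.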